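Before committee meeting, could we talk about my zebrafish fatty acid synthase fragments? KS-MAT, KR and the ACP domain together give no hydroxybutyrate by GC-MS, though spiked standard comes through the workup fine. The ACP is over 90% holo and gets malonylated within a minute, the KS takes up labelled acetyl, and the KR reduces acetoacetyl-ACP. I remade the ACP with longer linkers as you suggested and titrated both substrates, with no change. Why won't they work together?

My best bet is failed condensation, which none of your controls tests. Acetyl uptake doesn't establish a competent KS, and in KS-MAT the label could be on MAT.

- An excised ACP can load normally yet fail with its own KS, even with longer linkers. Try 100 µM E. coli holo-ACP alongside yours, checking its malonylation and that your KR reduces its acetoacetyl form. It naturally works with separate enzymes, though rescue is uncertain for FAS. Product would implicate your excised ACP.
- The KS may be largely monomeric, whereas condensation needs the dimer. Check by SEC or mass photometry, then try the dimer fraction at 5 to 10 µM. If it won't dimerize, revisit the boundaries or add a dimerizing fusion.
- Product may remain on ACP, since a free standard doesn't test release. Take your successful acetoacetyl-ACP reduction through the workup. If that is blank, try 0.2 M KOH at 60 °C for 20 minutes before acidifying.
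- Turnover may be too low with untethered domains. Try 100 to 200 µM ACP and selected ion monitoring, since each ACP may yield only one product.

The quickest test is intact ACP LC-MS of the complete reaction at 10 minutes, an hour and overnight, with and without NADPH. Hydroxybutyryl and malonyl have the same nominal mass, so use high-resolution phosphopantetheine ejection or carbon-13 acetyl. Hydroxybutyryl-ACP implicates release or sensitivity, persistent acetoacetyl-ACP implicates the reduction conditions, and seeing neither points to condensation.

If condensation fails with both carriers, suspect the KS fragment and try full-length synthase or a known active KS-MAT, such as mouse. A rescue would give your committee a clearly localized problem.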